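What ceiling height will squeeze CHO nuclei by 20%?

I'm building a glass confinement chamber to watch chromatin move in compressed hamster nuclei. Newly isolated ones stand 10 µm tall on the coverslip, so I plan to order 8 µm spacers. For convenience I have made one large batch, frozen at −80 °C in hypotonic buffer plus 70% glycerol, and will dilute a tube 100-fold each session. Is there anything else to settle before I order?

Measure a thawed tube first, because an 8 µm ceiling might miss most of your nuclei. Diluting away the glycerol does not necessarily restore their size. For planning, use 0.67 times the fresh height and 0.74 times the fresh width. Your nuclei would then stand about 6.7 µm tall, and 20% compression would need a gap of 0.8 × 6.7, or about 5.4 µm.

Those multipliers have narrow support and are not established for hamster cells. To get your own, freeze half of your next preparation and measure the other half immediately, covering at least 20 nuclei each. Use your chamber's glass and final buffer. Get heights from calibrated image stacks, since adhered nuclei flatten and a top view won't tell you how tall they are. Look again after a typical session's delay, as it is unclear whether they slowly recover.

Then buy a few spacer sizes spanning the thawed distribution, and calculate each nucleus's compression as 1 − gap/h, using its own starting height. Take your uncompressed controls from the same frozen batch.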